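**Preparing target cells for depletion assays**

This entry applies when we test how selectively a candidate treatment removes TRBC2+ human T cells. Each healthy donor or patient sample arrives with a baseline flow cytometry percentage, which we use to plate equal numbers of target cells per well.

1. Co-stain TRBC1 and TRBC2, because some reagents, including SAM.2, can undercount targets and cause overplating.
2. Validate locally, since experience varies among laboratories. Healthy controls should form two separate clusters with about 3% double negatives or fewer.
3. Divide by all αβ T cells. Rescaling to single positives leaves missed targets uncounted.
4. Without a validated stain, substitute the TRBC1-negative fraction only for healthy, resting cells showing two clean peaks.
5. Require both stains for patients, because tumors may display neither chain and TRBC1 alone can produce false dim subsets.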